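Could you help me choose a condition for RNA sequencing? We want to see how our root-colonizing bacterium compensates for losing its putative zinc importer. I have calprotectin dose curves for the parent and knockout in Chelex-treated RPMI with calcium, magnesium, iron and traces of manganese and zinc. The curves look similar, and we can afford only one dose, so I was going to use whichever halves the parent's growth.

First redo the curves with 25 µM manganese and no added zinc. Calprotectin sequesters both metals, so your present condition may starve both strains of manganese, and you would be sequencing that shared stress. Cover 0–400 µg/mL, which binds at most about 17 µM manganese.

Then harvest RNA in that medium at a dose where the parent grows well, the knockout lags, and 25 µM zinc closes the gap. This has not worked uniformly across labs, so confirm the separation and your strains' manganese tolerance before paying for libraries.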